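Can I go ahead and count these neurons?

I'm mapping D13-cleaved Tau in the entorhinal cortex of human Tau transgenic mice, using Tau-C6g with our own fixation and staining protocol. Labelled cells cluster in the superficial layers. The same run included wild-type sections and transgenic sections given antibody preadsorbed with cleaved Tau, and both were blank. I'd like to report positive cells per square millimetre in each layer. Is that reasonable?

A snap rejection based on this antibody's reputation would discard usable data. Tau-C6g staining fails to establish cleavage when it also appears in epitope-free brain or survives preadsorption, as happens in paraffin sections after pH 9 retrieval. A denaturing blot with digested recombinant Tau is then preferable. Your wild-type and preadsorbed sections are blank, so that problem is absent under your conditions. Go ahead and count on coded slides with a fixed threshold, divide by each layer's area, and average within each mouse. Show both controls in the figure.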